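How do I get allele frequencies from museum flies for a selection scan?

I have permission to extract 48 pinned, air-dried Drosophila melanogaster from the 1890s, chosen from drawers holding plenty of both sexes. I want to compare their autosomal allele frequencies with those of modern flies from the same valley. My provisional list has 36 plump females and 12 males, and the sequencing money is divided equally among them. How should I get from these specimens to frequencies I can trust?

Change the list first, because your frequencies depend on how many genomes come out well. In tiny dried insects, preservation seems to count for more than tissue mass, so those plump females are your likeliest weak libraries. A bigger body may rot for longer before it dries. A male weighing just 1 mg in life can still yield a good genome at this age.

1. Swap females for males. An autosomal scan loses nothing, although any later X analysis gets one copy per male at half depth.
2. Hold money back, mostly for any females you keep. Expected weak libraries = females × (1/3 to 1/2) + males × 1/10. That is about 13 to 19 for your list, against about five for 48 males. The male allowance is a precaution and could prove low.
3. Soak each fly whole in lysis buffer with proteinase K for two hours at 56°C, without shaking. Inserts will be near 50 bp, so buy paired 50 bp reads.
4. Run a shallow pass, and redistribute reads using insert length, mapped fraction and duplication. Insert length says more about eventual breadth than depth.
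5. After the full run, flag anything under 10× depth or 80% breadth. Top up where unique molecules remain. If a genome stays weak, take its most frequent base at each site and count one allele in your frequencies.
6. Verify sex from X depth divided by autosomal depth, about 1 for females and 0.5 for males.
7. Inspect variants found in only one genome. An A/T share of roughly 60% or more, against about 55% in modern flies, suggests deamination. Drop those singletons from statistics sensitive to rare alleles.

The evidence is thin, the drying explanation is untested, and labs report mixed results. Keep a few females and compare autosomal quality between sexes within each collection to see whether the pattern holds for you.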